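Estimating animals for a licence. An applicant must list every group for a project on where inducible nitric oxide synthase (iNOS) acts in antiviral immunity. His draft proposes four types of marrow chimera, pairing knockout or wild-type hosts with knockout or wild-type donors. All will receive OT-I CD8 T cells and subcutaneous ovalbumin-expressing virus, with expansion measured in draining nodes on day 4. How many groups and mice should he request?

Four infected groups are too few to interpret. Irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes, and their nodes contain far fewer specific cells than control chimeras' nodes. Taken alone, this suggests that iNOS supports proliferation, yet intact knockouts have around twice the wild-type number on day 4.

The application must therefore provide for two comparisons. The first is swelling, calculated as total node cells in infected mice divided by the total in uninfected mice of the same type. This raises four chimera groups to eight. Clearly weaker swelling in knockout hosts leaves the host contribution unresolved.

The second is the direction of each effect relative to intact knockouts. It is needed even with good swelling, since wild-type hosts with deficient marrow trap lymphocytes but also have low specific counts. Unirradiated mice of both genotypes, infected and uninfected, add four groups.

With n mice per group from the usual power calculation, he should request 12 × n animals plus marrow and OT-I donors, citing these two comparisons as justification.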